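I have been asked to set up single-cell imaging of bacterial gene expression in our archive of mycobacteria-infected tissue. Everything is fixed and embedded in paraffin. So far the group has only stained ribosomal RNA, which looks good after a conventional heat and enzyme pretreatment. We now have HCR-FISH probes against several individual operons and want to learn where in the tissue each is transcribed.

Most people would start with the existing protocol and lengthen the lysozyme digestion if spots were sparse. I doubt that would suffice. The capsule and covalently attached mycolic acids would still cover the peptidoglycan, admitting enough probe to see rRNA while leaving many scarce messages undetected. I should take off the layers in the order a probe meets them.

First I need two esterases, *M. smegmatis* trehalose dimycolate (TDM) hydrolase and mycobacteriophage lysin B. I can express them in *E. coli*, nickel-purify, dialyze and store them at −80°C.

I'll keep rehydrated 5 µm sections humidified, at 37°C unless noted, and include 200 U SUPERase·In in each 100 µL treatment.

1. I digest the capsule for an hour with 1 µg/mL amylase and 1:1000 pullulanase in 20 mM sodium acetate, pH 5.
2. I loosen lipids with 1% SDS in PBS for 15 minutes at room temperature.
3. I add 10 µg/mL proteinase K in 10 mM Tris, pH 7, for 10 minutes.
4. I switch to 30 U achromopeptidase in 10 mM Tris, pH 8.5, for 40 minutes.
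5. I disrupt the waxy layer with 0.2 M HCl for 2.5 minutes.
6. I release mycolates for two hours with 1 mg/mL TDM hydrolase and 1.5 mg/mL lysin B in 50 mM Tris, pH 8, 100 mM NaCl and 25 mM MgCl₂.
7. I give the uncovered wall an hour in 10 mg/mL lysozyme in Tris-EDTA, pH 7.
8. Only now do I heat, in Tris-EDTA at 95°C for 15 minutes, then add water every 5 minutes to reach 45°C over 20 minutes.
9. I soak slides in room-temperature water for 10 minutes and give two 2-minute washes in PBS with 0.1% Tween-20.
10. I skip postfixation and prehybridize for 10 minutes in hybridization buffer with 0.1 mg/mL salmon sperm DNA.

This has worked for *M. tuberculosis*, but other labs' outcomes vary, other species are untested, and not every step is proven necessary. To check, I'll image 16S after retrieval alone in non-hardening mountant, soak off the coverslip, treat, reprobe and revisit those fields at identical settings. I expect more and brighter rods than mock treatment and reprobing give. Any tuning must be judged on a known expressed mRNA.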